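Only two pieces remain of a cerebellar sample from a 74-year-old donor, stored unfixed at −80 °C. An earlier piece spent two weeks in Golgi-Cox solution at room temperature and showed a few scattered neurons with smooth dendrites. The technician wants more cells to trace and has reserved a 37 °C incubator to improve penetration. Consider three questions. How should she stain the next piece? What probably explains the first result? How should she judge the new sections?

**Answer 1.** She should impregnate it in an ice-water bath for 30 days. She chills a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate, thaws the tissue just enough to trim it to 3 mm, and immerses it at once. The sealed jar stays dark and iced, with fresh, chilled solution on days 1, 8, 15, 22 and 28.

**Answer 2.** The thawed tissue probably digested itself before the stain arrived. Warmth speeds diffusion but also speeds this decay, so the incubator would make matters worse. On ice she can expect several times as many neurons and far more spines, although visible dendrites will be somewhat shorter. That estimate rests on little replication, so she should check it against her earlier slides at matching depths.

**Answer 3.** After three days in 30% sucrose, she should cut 100 µm cryosections and measure somata per field, spines per 100 µm and Sholl intersections, ignoring vessels. Spines and branches are the signs of completion, because they keep filling after soma counts level off.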